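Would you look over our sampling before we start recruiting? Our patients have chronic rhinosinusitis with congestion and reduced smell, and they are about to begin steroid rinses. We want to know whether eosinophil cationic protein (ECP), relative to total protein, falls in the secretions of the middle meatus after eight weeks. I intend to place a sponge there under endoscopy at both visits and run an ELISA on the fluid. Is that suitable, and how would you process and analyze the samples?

Your sponge collection is suitable. The time to doubt a well-placed sponge is when you want Bowman's gland secretions from the olfactory cleft. The olfactory lining there is scattered and hard to reach, so respiratory mucus probably dominates what the sponge absorbs, and a small head-down lavage is preferable. Your question concerns the middle meatus, which has a respiratory lining and whose secretions you can sample directly. Go ahead as you intended.

1. Choose one side for each patient and use it at both visits. Book a similar time of day, and fix the interval between the last rinse and sampling so that residual fluid does not distort the follow-up.
2. Place the sponge in the middle meatus under endoscopy, taking care not to scrape the lining. Use a fixed contact time, such as five minutes, and keep the sponge type and any topical anesthetic constant.
3. Remove the sponge, note any visible blood, and spin out the fluid in a chilled centrifuge. Keep the processing delay short and consistent, then store aliquots of the supernatant at −80°C.
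4. Check dilution linearity with pooled fluid, and confirm that a known amount of ECP can be recovered from your sponge material.
5. Assay ECP and total protein in duplicate. Put both visits from each patient on the same plate, with the operator unaware of their order.
6. Divide ECP in ng/mL by total protein in mg/mL to give ng/mg.
7. For each patient, take the logarithm of the week-eight value divided by the baseline value. Back-transform the mean and its 95% confidence interval to report a fold change.

Present the two raw concentrations alongside the ratio, since steroids can reduce plasma leakage and thereby lower total protein. Repeat the analysis without bloody samples to see whether the conclusion holds. This will tell you whether normalized ECP fell at that site, although attributing a fall to treatment would require a control group.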